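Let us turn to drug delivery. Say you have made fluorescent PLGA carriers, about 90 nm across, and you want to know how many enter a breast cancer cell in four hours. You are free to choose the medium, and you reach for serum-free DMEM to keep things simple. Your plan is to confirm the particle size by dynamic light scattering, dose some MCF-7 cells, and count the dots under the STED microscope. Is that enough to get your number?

You need to look at the dosed cells first, and silica shows us why. It can seem perfectly dispersed in serum-free medium, yet cover A549 cells with clumps a thousand nanometres or more across. Those saturate the STED detector. Turn the laser down and you lose the individual particles. Ask watershed to split a clump, and it finds no dips in brightness to follow.

Include 10% fetal bovine serum, and that silica gives countable dots. Perhaps bound proteins stabilise the particles and make them stick less to cells, or perhaps, without serum, clumps grow slowly in the medium and settle.

Now, your polymer on your cells may or may not act like that. So prepare two dishes, one with serum and one without, at the same modest dose for your four hours. Put both on the confocal at low power, and leave the settings alone between them. Remember that a number obtained in serum tells you about uptake in serum only. If that dish shows separate, unsaturated dots, take it to the STED and report objects per cell, naming the medium.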